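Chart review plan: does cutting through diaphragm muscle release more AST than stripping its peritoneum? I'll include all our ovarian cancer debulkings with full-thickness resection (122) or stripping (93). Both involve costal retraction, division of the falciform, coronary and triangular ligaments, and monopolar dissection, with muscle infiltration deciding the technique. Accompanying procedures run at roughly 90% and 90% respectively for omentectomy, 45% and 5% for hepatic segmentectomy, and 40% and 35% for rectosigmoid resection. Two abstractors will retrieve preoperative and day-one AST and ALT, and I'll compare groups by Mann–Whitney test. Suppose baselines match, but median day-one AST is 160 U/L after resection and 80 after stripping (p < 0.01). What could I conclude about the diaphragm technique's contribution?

AST leaks from injured muscle and liver alike, whereas ALT comes mainly from liver. Retraction and liver mobilisation occur in both groups, but segmentectomy accompanies 45% of resections and only 5% of strippings. Cutting and devascularising liver commonly raises day-one AST into the hundreds, probably far more than removing a thin patch of diaphragm does. With nearly half of one group affected, that could double its median without any muscle contribution. The Mann–Whitney result says the groups differ, but cannot say why, and matching baselines do not help with an injury sustained during surgery.

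I should repeat the comparison in patients without segmentectomy, leaving about 67 resections and 88 strippings. A parallel ALT rise would point towards liver, while a persisting AST excess with little extra ALT would fit muscle, especially if creatine kinase was recorded and is also higher.

From 160 versus 80 U/L alone, I cannot attribute any of the difference to diaphragm technique, because liver resection could explain all of it.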